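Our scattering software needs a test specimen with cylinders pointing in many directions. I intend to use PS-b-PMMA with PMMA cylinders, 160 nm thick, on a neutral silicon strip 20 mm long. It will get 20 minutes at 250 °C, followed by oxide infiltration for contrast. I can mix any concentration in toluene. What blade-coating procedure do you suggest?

You are counting on behaviour that belongs to a thick film, so consider whether your specimen will be one thick film when ordering begins. Something assembled from thin pieces can behave as those pieces do, provided its structure sets faster than the joins fade.

Here the pieces would be separate blade passes. Two 80 nm coats of your polymer give vertical cylinders throughout, whereas one 160 nm coat gives the random orientation you want. With the former, your software could correctly report strong alignment and send you hunting for a bug.

The number of coats is thus part of the specimen's specification. Each coat probably microphase-separates on its own before fusing with its neighbour, and that early orientation outlasts the anneal.

Cast the whole thickness in one pass. Try 1–3 wt%, a gap of about 50 µm and speeds of 15–35 mm/s, tuning on spare strips until the dry film measures 160 nm. Anneal and infiltrate a companion strip, remove its polymer, and confirm the spread of orientations in cross-section. Write "single pass" into the recipe, because a layered replacement could look seamless and still be aligned.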